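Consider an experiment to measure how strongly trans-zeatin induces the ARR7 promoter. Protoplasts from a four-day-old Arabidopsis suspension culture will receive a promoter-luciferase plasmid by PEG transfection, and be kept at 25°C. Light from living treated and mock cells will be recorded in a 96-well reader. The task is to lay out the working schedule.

The reference here is a state regarded as off, and such states commonly retain enough activity to distort a measurement. In neutrophil recordings, for instance, an anion current supposedly removed by replacing chloride persists because the replacement ions also cross the membrane.

Likewise, the plasmid is expressed before hormone arrives. The luciferase already present probably masks what is made afterwards, so a long recovery makes a responsive promoter look weak.

Transfection and measurement should therefore share a day. By the next morning, background can obscure most of the induction, although endogenous genes still respond. Six hours after the washes, divide the cells into at least four wells per condition and add 200 µM D-luciferin. Record for an hour, add 1 µM trans-zeatin or mock, and continue reading without a pause.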